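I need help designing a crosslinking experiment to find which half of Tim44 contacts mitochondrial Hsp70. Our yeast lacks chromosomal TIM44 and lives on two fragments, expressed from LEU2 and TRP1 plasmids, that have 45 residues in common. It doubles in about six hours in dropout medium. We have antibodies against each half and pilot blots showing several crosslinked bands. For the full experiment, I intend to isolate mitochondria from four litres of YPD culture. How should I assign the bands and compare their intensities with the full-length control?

Change the culture medium first, because your assignments depend on the mitochondria containing only fragments. Survival requires Tim44 function, which a rebuilt gene also supplies. The shared coding segment allows recombination, and one night in YPD can be enough for full-length protein to appear. That protein could be mistaken for a crosslink between the halves, and its Hsp70 adduct would react with both antibodies.

1. Return to an early frozen stock. Select for both plasmids on every plate and in every starter, preculture and main culture. Use 0.67% yeast nitrogen base, 2% glucose and supplements lacking leucine and tryptophan, at 30°C. Keep this medium for the final overnight expansion.
2. Allow each stage a time equal to the doubling time × log2(target OD/starting OD). At six hours per doubling, going from OD600 0.05 to 0.8 takes 24 hours.
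3. Harvest in logarithmic phase, as judged from your growth curve. If you need more mitochondria, grow more litres. Treat unexpectedly fast growth as a warning.
4. Grow the full-length control, carrying both markers, in the same medium.
5. Before adding crosslinker, blot a sample of every preparation with both antibodies, beside the control. Discard any split preparation containing full-length protein. Selection probably removes recombinants that have lost a marker, but some could keep both.
6. Treat the preparations that pass with and without crosslinker. Assign an adduct to a half if it requires crosslinker, has roughly the expected combined mass, and reacts with antibodies against that half and Hsp70. Compare intensities across independent preparations, normalising to the corresponding protein in the untreated lane.

The overnight reappearance rests on limited evidence, and recombination is its likely but unconfirmed cause. Your untreated lanes will show whether your own strain is affected, so check those from the pilot before relying on its bands.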